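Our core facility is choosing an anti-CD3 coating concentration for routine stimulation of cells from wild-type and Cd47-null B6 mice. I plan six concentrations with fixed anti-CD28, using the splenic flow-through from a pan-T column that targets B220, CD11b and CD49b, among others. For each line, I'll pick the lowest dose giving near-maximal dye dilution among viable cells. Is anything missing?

Add CD3, CD4, CD8 and NK1.1 staining for both lines, after the column and at harvest. Immature NK cells lacking B220, CD11b and CD49b pass through, and Cd47-null spleens supply more. They proliferate in these cultures, particularly the null cells, so your viable-cell plateau could partly reflect NK growth.

Divide the intended T-cell input by the CD3+ fraction to get the plating number. Choose the dose from dye dilution in NK1.1-negative CD4+ and CD8+ cells. How far carryover moves a titration is unknown, so plot the ungated curve alongside.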